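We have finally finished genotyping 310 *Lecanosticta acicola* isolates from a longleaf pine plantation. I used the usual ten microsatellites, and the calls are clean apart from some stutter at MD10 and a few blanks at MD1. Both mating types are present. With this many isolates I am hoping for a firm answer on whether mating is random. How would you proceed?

I would analyze eight markers, leaving out MD1 and MD10. The reference assembly places MD11 within MD1 and shows MD6 sharing 66 nucleotides with MD10. You need one from each pair, and your blanks and stutter settle the choice.

With all ten, the test would shuffle apart markers that are inherited as a unit, making the standardized index of association, r̄d, look too high. Two fully redundant pairs out of 45 add about 0.04 if markers are equally variable. That figure is calculated rather than measured, but your large sample makes such a bias more likely to cause a false rejection, even after clone correction.

1. Rebuild multilocus genotypes from the eight columns and check that their accumulation curve plateaus.
2. Reduce the data to one isolate per genotype.
3. Run poppr's `ia` with 999 permutations before and after that reduction, basing your answer on the latter.
4. Substitute MD1 and MD10 for their partners and confirm that the conclusion holds.

If association persists, test within lineages before attributing it to clonality.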